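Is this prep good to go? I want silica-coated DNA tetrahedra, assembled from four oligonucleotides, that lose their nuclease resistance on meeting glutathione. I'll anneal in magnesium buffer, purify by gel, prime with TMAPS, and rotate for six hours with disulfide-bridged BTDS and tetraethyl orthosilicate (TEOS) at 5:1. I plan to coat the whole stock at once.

Best answer: You're offering one surface two monomers and counting on the commoner to set its character. The rarer can prevail if it reacts faster, probably by laying down a durable layer early.

Here that would be uncleavable TEOS silica, leaving your entire stock permanently sealed. Your ratio can give glutathione-resistant coatings on origami crystals, though the record across labs is mixed and for tetrahedra it's only a suspicion.

Try aliquots first, one with your blend and one with no TEOS. BTDS alone needs more material and much longer, so start from the origami recipe: sixfold TMAPS per nucleobase, then 125-fold undiluted BTDS for four days. Incubate each for three hours with and without fresh 10 mM glutathione, wash, and add nuclease. Commit the stock to a coating only if it protects before reduction and stops protecting afterwards.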